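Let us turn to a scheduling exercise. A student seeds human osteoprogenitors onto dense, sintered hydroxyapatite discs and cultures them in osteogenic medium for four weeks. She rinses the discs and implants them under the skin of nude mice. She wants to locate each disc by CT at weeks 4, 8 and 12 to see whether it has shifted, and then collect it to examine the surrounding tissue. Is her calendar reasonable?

Yes, it is. You would worry about late scans if the signal came from mineral laid down in a cultured hydrogel and implanted without BMP-2, because that mineral can disappear after about five weeks. But look at what her discs are made of. Dense, sintered hydroxyapatite resorbs extremely slowly, and the disc itself provides the contrast, whatever happens to the cells' deposits. She has no reason to shorten the experiment or add a growth factor. She should scan at weeks 4, 8 and 12 with consistent settings and collect the tissue as planned.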